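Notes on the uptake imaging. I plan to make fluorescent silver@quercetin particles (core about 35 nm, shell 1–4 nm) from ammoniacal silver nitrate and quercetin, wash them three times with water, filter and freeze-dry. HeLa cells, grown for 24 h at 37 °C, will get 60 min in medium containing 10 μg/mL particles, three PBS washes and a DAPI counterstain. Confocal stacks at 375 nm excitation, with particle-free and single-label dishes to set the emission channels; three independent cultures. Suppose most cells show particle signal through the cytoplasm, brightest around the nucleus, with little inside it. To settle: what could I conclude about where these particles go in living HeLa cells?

I could conclude that living HeLa cells take up the particles within an hour, and that they collect in the cytoplasm, especially around the nucleus, while staying largely outside the nucleus itself.

Optical sections through the middle of each cell will distinguish internal signal from particles stuck on the surface, and the particle-free and single-label dishes will separate that signal from autofluorescence and DAPI. The pattern fits endocytosis followed by transport towards perinuclear endosomes and lysosomes, although naming the compartment would take a marker. Nuclear exclusion also makes sense, since a particle roughly 40 nm across is far too large to diffuse through nuclear pores.

Could the silver be killing the cells as I label them? It would have to injure most of them within 60 minutes. Silver particle toxicity depends largely on gradual ion release, and at around 10 μg/mL it generally takes many hours to develop, while the washes will have removed most leftover silver salt. This brief exposure should therefore show the distribution in living cells.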